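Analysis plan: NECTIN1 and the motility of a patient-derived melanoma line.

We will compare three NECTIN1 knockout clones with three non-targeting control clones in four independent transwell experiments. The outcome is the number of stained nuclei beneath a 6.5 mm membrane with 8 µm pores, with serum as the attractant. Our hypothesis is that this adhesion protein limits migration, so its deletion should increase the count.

The primary comparison will use cells allowed to build junctions on the insert before meeting attractant. Newly detached or scattered controls lack these contacts and can migrate like knockouts, pulling the estimate towards no effect.

Each insert will receive 40,000 washed cells and spend 12 hours with medium lacking serum, insulin and IGF1 in both chambers. It will then be transferred, undisturbed, over 10% serum. One spare per clone will be fixed at transfer to quantify prior crossing. A pilot will finalise density, settling time and migration time, starting from six hours for the last.

The effect measure will be mean knockout count divided by mean control count, calculated separately for each experiment.

Secondary comparisons will test both genotypes at high and low density, with and without settling, holding total starvation constant. Restraint through contacts predicts ratios nearer one in sparse or unsettled conditions. This dependence has not been established in our line.

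A null result will be reported as inconclusive unless parallel control inserts show viable cells with α-catenin at their borders at transfer.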